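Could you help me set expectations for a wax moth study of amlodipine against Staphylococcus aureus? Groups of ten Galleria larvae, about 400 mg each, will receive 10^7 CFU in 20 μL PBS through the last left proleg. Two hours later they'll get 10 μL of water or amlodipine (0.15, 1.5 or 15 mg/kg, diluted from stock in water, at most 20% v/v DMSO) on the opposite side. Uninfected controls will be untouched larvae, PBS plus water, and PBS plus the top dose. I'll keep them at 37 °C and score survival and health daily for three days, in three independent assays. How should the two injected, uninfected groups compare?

An injection through a proleg enters the haemolymph and is quickly diluted through the body cavity. Without bacteria, any harm comes from the punctures, the added volume, the solvent or the drug. Both injected control groups receive two punctures and 30 μL in total, split between sides and two hours apart, which 400 mg larvae normally tolerate well.

That leaves amlodipine and its solvent. The top dose is 6 μg per larva, a modest amount that I would not expect to be lethal. The water control contains no DMSO, and 20% sounds high, but that is the concentration in the syringe. Each larva receives at most 2 μL of DMSO, roughly 0.5% of its body volume once distributed. That is within the range these larvae generally tolerate, so the solvent is unlikely to separate the groups.

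The two injected, uninfected groups should therefore look essentially alike, and much like the untouched larvae. Expect survival at or near 100% over the three days, with active, cream-coloured larvae, high health scores and little melanisation beyond a small dark spot at the injection sites. An occasional death from handling or needle injury could occur in either group. One larva moves a single assay by ten percentage points, so judge the pattern across all 30 per group, where the survival and health curves should largely overlap.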